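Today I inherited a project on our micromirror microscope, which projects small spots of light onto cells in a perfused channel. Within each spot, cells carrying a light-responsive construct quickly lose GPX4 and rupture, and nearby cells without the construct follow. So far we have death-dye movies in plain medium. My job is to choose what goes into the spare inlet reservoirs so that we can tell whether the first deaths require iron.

The essential reservoir is 100 µM 2,2′-bipyridyl, because I need a chelator that gets inside cells. Perfusing deferoxamine will not overcome its poor membrane permeability. Even after hours of exposure, it can leave targeted cells dying normally while sparing those around them, which would tempt me to dismiss iron.

I will dilute a 100 mM DMSO stock 1:1000, start the flow about 45 minutes before projecting spots, and maintain it throughout. Separate channels get 0.1% DMSO, 100 µM deferoxamine to probe spread, or 4 µM ferrostatin-1, all started before light. That last treatment corroborates ferroptosis, since bipyridyl is not specific for iron.

I must save a map of construct-positive cells while their tag is still visible. Their death curves get integrated separately from those of surrounding cells, and a smaller area under bipyridyl supports an iron requirement.

An unlit bipyridyl channel will set my recording limit. I also need to verify degradation during chelation and measure light damage without the degron. Reports on this chelator difference are mixed, so my parallel channels must establish whether it applies here.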